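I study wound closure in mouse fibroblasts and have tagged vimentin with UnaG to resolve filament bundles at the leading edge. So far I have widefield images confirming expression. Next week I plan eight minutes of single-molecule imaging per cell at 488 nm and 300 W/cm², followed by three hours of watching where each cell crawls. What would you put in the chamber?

I would use an oxygen-depleting medium: phenol-red-free, high-glucose DMEM, buffered at pH 8 with 75 mM HEPES and containing 2% w/v glucose, with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin added last.

Avoiding hypoxia sounds safer, but your laser can immobilize unprotected cells. This mixture protects them, and UnaG keeps blinking, with more photons per flash because oxidative switch-off slows around fivefold.

Return to growth medium for tracking. Hours of survival are supported only for Cos7, so first compare crawling, internal movement and viability in illuminated and unilluminated fibroblasts.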